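Call everything bearing CD3 a T cell, and you may throw away the natural killer cells you meant to count. When cultured with activated T cells, they acquire this surface marker through contact. The staining antibody finds it on its new owner, and the count comes out low.

Protein chemists are fooled too. Certain probes attach to zinc-bound cysteines through a bond that nearby thiols can exchange. The probe hops to another subunit, so the wrong protein lights up while the real target fades. In both cases, the marker has moved and goes on signalling.

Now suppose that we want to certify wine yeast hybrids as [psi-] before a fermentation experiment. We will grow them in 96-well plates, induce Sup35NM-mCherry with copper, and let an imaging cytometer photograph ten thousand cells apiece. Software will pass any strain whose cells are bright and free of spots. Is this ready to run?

Our red tag, like CD3 or that probe, needn't stay where we put it, and once cut loose it would imitate soluble Sup35NM. We should suspect that carriers will pass, however many cells we photograph. Brightness won't tell us that the fusion is whole.

In ordinary budding yeast, known [PSI+] strains usually look diffuse with Sup35NM-mCherry, probably because soluble fragments keep fluorescing. That appearance therefore cannot certify [psi-]. So before running, swap in Sup35NM-GFP or Sup35NM-TagRFP-T. Put known [PSI+] and [psi-][pin-] strains on each plate, and pass a hybrid only when this instrument, with this construct, finds the existing aggregates in the positive wells.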